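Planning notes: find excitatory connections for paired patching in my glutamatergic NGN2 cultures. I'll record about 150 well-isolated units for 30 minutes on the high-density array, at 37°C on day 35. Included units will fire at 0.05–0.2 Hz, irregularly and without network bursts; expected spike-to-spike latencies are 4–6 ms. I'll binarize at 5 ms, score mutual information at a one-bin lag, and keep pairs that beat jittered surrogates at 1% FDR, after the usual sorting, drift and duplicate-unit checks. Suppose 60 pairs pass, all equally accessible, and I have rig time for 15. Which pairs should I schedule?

The natural choice is the fifteen highest scores, so I need to see whether anything would make that ranking misleading. Mutual information has no sign, which means a unit that suppresses another could in principle score alongside one that drives it. But thirty minutes gives me 360,000 bins and only 90 to 360 spikes per unit. Chance coincidences at a given lag therefore average about 0.02 to 0.36 per pair. Zero is already the commonest outcome, so even perfect suppression could not reach significance. My sixty survivors must have excess coincidences, and a sign filter would remove nothing.

Could the bins distort the order? A 5 ms delay always lands in the next bin, while delays of 4 or 6 ms land there about four times in five. That is a modest loss, unlikely to bury a strong pair. Firing rate also influences the score, but rates span only fourfold. With data this sparse, the score mostly rewards repeated following well above chance, which is the evidence I want before spending rig time. Dividing by rate could instead promote pairs supported by just a few events.

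Shared input or an intermediate neuron could produce correlation without a direct synapse. However, I have no network bursts, the jittered surrogates account for slow shared fluctuations, and the duplicate checks address one axon being detected twice. A common driver with unequal delays remains possible, but I have no reason to think lower-scoring pairs would escape it, and paired patching is precisely the test that settles it. At 1% FDR, purely statistical accidents should average less than one among the sixty.

I will schedule the fifteen pairs with the highest mutual information, in descending order, treating the leading unit as the presumed presynaptic cell. Some may prove unconnected, but I am confident that the list reflects positive coupling and reasonably sure this is the best use of my slots.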